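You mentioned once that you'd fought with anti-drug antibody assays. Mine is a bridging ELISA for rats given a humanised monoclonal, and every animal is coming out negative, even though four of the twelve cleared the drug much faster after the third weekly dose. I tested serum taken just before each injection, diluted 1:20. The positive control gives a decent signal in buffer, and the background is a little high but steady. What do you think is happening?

My best bet is that circulating drug is masking the antibodies. With weekly dosing, trough serum often holds enough to occupy them and prevent bridging, and faster clearance after dose three strongly suggests that those four rats responded. A control in buffer won't reveal this.

1. Test drug tolerance first. Spike the positive control into naive rat serum with 0, 1, 10 and 100 µg/mL drug, incubate for an hour, then dilute and assay as usual. Compare the level that kills the signal with your troughs.
2. If drug interferes, add acid dissociation. Dilute serum 1:10 in 300 mM acetic acid for about 30 minutes, then neutralise with Tris with the labelled drug already present, so it can compete. Check that your control survives this.
3. If serum alone suppresses the signal, try 1:50 and 1:100, and titrate the control to check sensitivity.
4. If recovery is good, your background may be inflating the cut point. Set it from individual predose sera, compare each rat with its own baseline, and titrate down the detection reagent.

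The quickest confirmation may be the fast clearers' samples with the least drug, ideally after two to four weeks of washout. If they remain negative, coat with drug and detect with anti-rat IgG adsorbed against human IgG, which usually tolerates drug better.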